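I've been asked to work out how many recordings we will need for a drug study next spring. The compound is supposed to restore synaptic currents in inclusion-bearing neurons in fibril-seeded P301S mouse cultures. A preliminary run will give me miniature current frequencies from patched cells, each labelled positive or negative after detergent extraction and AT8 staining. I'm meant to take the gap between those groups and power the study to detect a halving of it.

The negative cells will come from seeded, extracted coverslips. Extraction removes diffuse and punctate AT8 from neurons lacking inclusions, so I can't read negative as healthy. That signal may or may not be harmful, but if neighbours share the synaptic change, I'll underestimate the deficit and set the wrong rescue target.

My priority is adding unseeded P301S recordings, plus non-transgenic cultures with and without fibrils.

Because outcomes vary among labs, I also need a staining pilot: replicate seeded and unseeded coverslips, either extracted or fixed in detergent-free 4% paraformaldehyde before permeabilisation. I'll verify inclusions and quantify inclusion-negative cells blind under matched settings. If seeding pushes unextracted AT8 past replicate variation, I'll label recorded cells without extraction. If it doesn't, I'll mark only inclusions with pFTAA.

Neighbours qualify as my reference only if enough match unseeded cells in both AT8 and current frequency. Otherwise, provided there is a deficit, my target is 0.5 × (unseeded mean − inclusion-bearing mean). I'll size the study from that, allowing for variation between cells and between preparations.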